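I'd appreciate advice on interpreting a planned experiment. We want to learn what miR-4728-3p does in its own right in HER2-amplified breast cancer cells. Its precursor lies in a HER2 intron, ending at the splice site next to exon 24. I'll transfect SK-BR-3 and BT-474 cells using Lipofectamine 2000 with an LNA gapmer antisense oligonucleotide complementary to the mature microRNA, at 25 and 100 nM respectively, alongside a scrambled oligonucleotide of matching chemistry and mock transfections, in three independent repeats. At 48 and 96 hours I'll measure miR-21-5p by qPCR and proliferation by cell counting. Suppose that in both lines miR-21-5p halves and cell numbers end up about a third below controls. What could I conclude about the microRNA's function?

My first question is which RNA this oligo meets. Its target sequence is also in every HER2 pre-mRNA, and a gapmer recruits RNase H1, which works in the nucleus. The mature microRNA, meanwhile, is largely shielded from cleavage by Argonaute.

Could splicing outrun the oligo? Introns typically last minutes, but gapmers routinely deplete transcripts through intronic sites. Even a rough 10 nM in a picolitre nucleus is 6,000 molecules, acting repeatedly against perhaps hundreds of nascent HER2 transcripts, so amplification offers little protection. Binding beside exon 24 could also obstruct splicing.

HER2 protein turns over in roughly a day or less, so it could fall substantially by 48 to 96 hours. Both lines depend on HER2, and its signalling promotes miR-21 expression. Partial knockdown could therefore explain both results, and neither scrambled nor mock controls would reveal it.

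I couldn't conclude anything specific about the microRNA, because direct HER2 knockdown is a likely explanation. I'd measure HER2 mRNA, splicing around exon 24, protein and phospho-AKT. Then I'd repeat with a non-cleaving inhibitor, such as a fully 2′-O-methyl oligo, or a sponge, confirming that HER2 splicing and expression stay intact. Effects that persist would support an independent microRNA function.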